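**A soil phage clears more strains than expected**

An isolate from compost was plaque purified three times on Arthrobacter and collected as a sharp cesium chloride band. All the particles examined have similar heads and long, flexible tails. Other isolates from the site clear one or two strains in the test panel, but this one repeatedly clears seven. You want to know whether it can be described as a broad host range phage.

The usual response is to pick another plaque and take more micrographs, but neither can prove that you have one phage. Genomically distinct phages can look the same, band together and turn up in the same plaque. Your seven strains could be the combined hosts of two phages, so attribute them to the stock while you investigate.

**First, count the genomes.** Everything else depends on this. Deeply sequence DNA from nuclease-treated particles of the batch you spotted. Assemble all clean reads de novo, and do not let the pipeline retain only its top contig. Each separate circular assembly with its own terminase, portal and capsid genes indicates a phage. Compare read depths, and check unmapped reads for a scarce component.

**If one genome accounts for essentially all viral reads,** treat the stock as a single phage within the detection limit and move to the last check.

**If there are several genomes,** make a primer pair unique to each, for instance within the large terminase gene. Screen lysates from several newly picked plaques. Grow and resequence any that carry one marker, then repeat the panel with them. Where the markers remain together, describe the phages as co-occurring. As a precaution, test uninfected Arthrobacter with the same primers for a resident prophage, and search the genomes for integrases, repressors and excisionases. Finding these genes does not establish why the phages coexist.

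**In either case, verify the seven strains.** Require plaques on dilution or an increase in titer. With a mixed stock, also compare each genome's copy number with the inoculum by specific quantitative PCR, since a plaque count cannot say which phage grew.

There is too little evidence to say how often purification fails this way, and its effect on host range is inferred. Your isolate may well prove to be one phage with many hosts.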